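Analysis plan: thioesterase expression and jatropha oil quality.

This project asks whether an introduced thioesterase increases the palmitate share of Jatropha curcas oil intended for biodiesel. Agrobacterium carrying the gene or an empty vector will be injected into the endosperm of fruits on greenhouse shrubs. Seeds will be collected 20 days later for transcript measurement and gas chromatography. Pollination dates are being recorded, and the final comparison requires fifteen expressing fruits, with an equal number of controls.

Injection age will be chosen first, using survival to harvest. Treating the youngest endosperm would precede oil deposition but risks leaving no samples. In castor, injection at 20–30 days after pollination aborts nearly every seed within 20 days. The compromise there is about 40 days, at peak oil synthesis, and still costs 50–60% of fruits despite dilute bacteria and a vent hole.

That guidance has a narrow basis, and jatropha needs its own calibration. We will dissect spare fruits to locate rapid oil filling, then pilot injections at that age and five days either side. Survival will be scored after the full 20 days, because earlier counts understate losses. We will adopt the earliest age yielding enough expressing survivors.

Fruits injected per group will equal 15 ÷ (survival fraction × fraction of survivors expressing). At 40% survival, this means at least 38.

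The primary analysis will compare palmitate percentage between confirmed expressers and controls injected at the same age. Previously stored oil will reduce the apparent effect. Abortion will be reported by group to flag survivor bias.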